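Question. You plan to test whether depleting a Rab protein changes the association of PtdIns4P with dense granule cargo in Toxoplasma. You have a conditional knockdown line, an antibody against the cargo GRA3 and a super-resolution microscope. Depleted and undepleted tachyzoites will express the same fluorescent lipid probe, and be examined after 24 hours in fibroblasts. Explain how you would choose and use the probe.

Model answer. Both groups receive a detector that binds within the pathway under study. A detector can alter a living process, in which case the control is itself a treated sample. Retinal recordings illustrate this: in mice with retinal degeneration, urethane anaesthesia slows the spontaneous oscillation by an unknown route, so animals can agree with one another and all give a misleading frequency.

Here the shared treatment is the lipid probe. If it gathers cargo into probe-positive structures, the baseline association will read too high, and a similar defect caused by Rab depletion could be hidden.

Strongly expressed tight binders such as P4M do exactly this in Toxoplasma, probably because sequestering PtdIns4P stalls granule maturation. The resulting apical spot resembles the Golgi but consists of undersized, cargo-filled vesicles. Normal growth does not exclude it.

I would choose GOLPH3, whose Kd is about 3 µM against 4 nM for P4M, and include probe-free parasites with and without depletion. Using the GRA3 channel, I would classify granules as dispersed, clustered or absent in at least 50 vacuoles in each of three replicates. I would measure association only within a brightness range where each group's cargo pattern matches its probe-free counterpart.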